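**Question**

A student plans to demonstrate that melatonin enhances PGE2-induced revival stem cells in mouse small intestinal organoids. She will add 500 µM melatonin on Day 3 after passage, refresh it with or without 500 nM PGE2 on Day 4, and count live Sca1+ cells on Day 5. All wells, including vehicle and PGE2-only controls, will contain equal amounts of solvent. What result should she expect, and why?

**Model answer**

Solvent effects are the obvious worry at this dose, but equal amounts in every well take care of that comparison. More important is that the cells are tested only after their stress has passed. A contribution that counts under strain can be invisible at ease. For example, a faulty DNA repair protein can look normal until extra salt is added, possibly because mild buffer steadies its weakened contacts.

Here the strain is passaging, which activates YAP, the regulator driving revival, for roughly the first 72 hours. Melatonin probably preserves active YAP without initiating it, so she risks concluding that it has no enhancing ability.

She should expect PGE2 to raise the Sca1+ fraction and melatonin to add little or nothing. Melatonin potentiates PGE2 when added on Day 1, but not on Day 3. PGE2 alone works at both times, although more strongly early, so her positive control will pass despite the false negative.

To see enhancement, she should add melatonin on Day 1, add PGE2 with the Day 2 refresh, and harvest on Day 3, keeping all controls the same age. Across independent cultures, melatonin's increment with PGE2 should then exceed its increment without it.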